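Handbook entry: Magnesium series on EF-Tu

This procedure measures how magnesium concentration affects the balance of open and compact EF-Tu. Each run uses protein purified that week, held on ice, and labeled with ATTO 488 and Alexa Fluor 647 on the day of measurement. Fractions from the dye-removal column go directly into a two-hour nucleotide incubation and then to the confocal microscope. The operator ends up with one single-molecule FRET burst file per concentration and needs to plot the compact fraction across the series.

1. Use the preparation as it comes. Freezing and thawing labeled EF-Tu can add a false compact population at E = 0.9–1, but this material goes from column to microscope without freezing, so no thaw check is needed.
2. Select doubly labeled molecules, because those lacking an acceptor do not report distance.
3. Fit both peaks and retain bursts above 0.9, because real compact molecules contribute there.
4. Plot compact area over total area against magnesium concentration. Include at least three measurements from two purifications to show reproducibility.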